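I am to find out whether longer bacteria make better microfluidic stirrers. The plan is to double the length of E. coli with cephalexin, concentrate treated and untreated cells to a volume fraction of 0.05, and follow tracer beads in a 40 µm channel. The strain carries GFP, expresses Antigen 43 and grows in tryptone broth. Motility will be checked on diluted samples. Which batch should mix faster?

I would be checking the cells alone and using them in a crowd. A treatment chosen to alter one property can alter others, and anything that acts only on contact stays hidden while the cells rarely meet.

Here that hidden property is stickiness. Antigen 43 is an adhesin, and cephalexin elongation can strongly increase the clumping it causes, for unknown reasons. My diluted cells could swim perfectly while the channel fills with aggregates. I can't say which way that would shift bead motion, but I would be crediting the shift to length.

For dispersed cells, I tentatively expect the long ones to mix no better. Their collective motion is weaker at this depth and equal volume fraction, though that rests on one strain.

So I'll first examine both batches under the microscope at 0.05, for the full recording time. If Antigen 43 is clumping them, I'll delete its gene and use Δflu for both lengths. Before adding any beads, I'll confirm that the untreated mutant matches its parent in collective motion and chemotaxis, and that the elongated mutant swims normally and stays dispersed.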